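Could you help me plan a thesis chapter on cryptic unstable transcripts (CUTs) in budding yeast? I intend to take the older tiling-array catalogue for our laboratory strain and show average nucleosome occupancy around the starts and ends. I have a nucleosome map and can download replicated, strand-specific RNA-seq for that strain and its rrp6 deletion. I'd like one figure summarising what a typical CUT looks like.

Check each entry for stabilisation in the mutant, and build your figure from those that pass. In the S288c array catalogue, RNA-seq does not recover about a fifth of entries, and these produce most of the mild 3′ dip in the overall average. The leading explanation is that many were wrongly classed as CUTs, although RNA-seq misses some real ones too.

Scale coverage per ten million mapped reads, average replicates, and calculate (mutant + 1)/(wild type + 1) at every base. Use a hidden Markov model to call regions raised about twofold or more. Exclude calls and entries tied to snRNAs, snoRNAs, rRNAs or strain genotype differences. Merge same-strand calls within 450 bp, then discard those under 100 nucleotides or with mean mutant coverage in the bottom third of nonzero values. An entry passes if a call overlaps 25% of either one's length.

Draw both groups in 500 bp windows around each end. Expect 5′ depletion to survive. Show the failing entries in their own panel, and leave any feature concentrated there out of your description of a typical CUT.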